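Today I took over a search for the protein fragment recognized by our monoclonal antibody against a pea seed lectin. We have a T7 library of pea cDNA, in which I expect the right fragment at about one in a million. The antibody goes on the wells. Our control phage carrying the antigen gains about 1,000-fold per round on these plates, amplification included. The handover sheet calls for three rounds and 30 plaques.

Will three rounds make the clone common enough to pick? They can fall short when a rare phage binds an immobilized sugar and gains only 10- to 15-fold each time. Here the lectin fragment is captured by an antibody, and our control gains about 1,000-fold. At that rate, starting odds of 10⁻⁶ become roughly even after two rounds, and the third provides a margin if my fragment performs less well. Thirty plaques should be plenty. I will run the three rounds as written, sequence the repeated inserts, and confirm antibody binding.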